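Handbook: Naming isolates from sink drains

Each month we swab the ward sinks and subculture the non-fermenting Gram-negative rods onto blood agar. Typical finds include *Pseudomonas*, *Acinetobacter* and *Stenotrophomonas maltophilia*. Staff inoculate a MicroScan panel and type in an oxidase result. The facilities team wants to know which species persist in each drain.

1. Check the oxidase product on confirmed *S. maltophilia*, ideally ten or more isolates, alongside *P. aeruginosa* and *E. coli*. Standard controls miss product-dependent positives in this species. Evidence is limited, so check locally.
2. Compare another manufacturer's product, and prefer whichever reads *S. maltophilia* negative while detecting positive controls. A positive entry alone can change the reported species.
3. Confirm suspect drain positives with the other product, because repeating one brand repeats its bias.
4. Recalculate using the better-verified reading and unchanged wells. Keep positives found by both, since some strains are truly positive.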